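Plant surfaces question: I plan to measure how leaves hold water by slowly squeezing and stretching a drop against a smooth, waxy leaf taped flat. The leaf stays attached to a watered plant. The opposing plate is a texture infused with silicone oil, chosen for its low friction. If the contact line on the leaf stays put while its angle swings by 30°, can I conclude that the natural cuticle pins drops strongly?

Wilting is unlikely to trouble you with the leaf still on a watered plant.

However, your specimen shares a drop with a source of mobile oil. Such oil can coat the drop, reach the specimen and, if it wets it incompletely, snag the edge. Also, an edge has little need to move when the opposite one moves more easily.

Both effects would make the cuticle look stickier than it is, so you could credit the plant with something your apparatus caused.

So no, not yet. Water-repellent silanized glass shows this very pattern opposite an infused plate. Far from becoming slippery, it sweeps about twice its dry angle range without plateaus, probably held by an oil ridge, as the infused end slides. For leaf wax that is only a suspicion. Take an untouched patch, grow and shrink a sessile drop on it, and repeat after letting oil reach the drop. Widening would implicate the oil. Use dyed oil to check for transfer in the bridge, since a ridge could be too small to see, and report the oil-free angles as the cuticle's own.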